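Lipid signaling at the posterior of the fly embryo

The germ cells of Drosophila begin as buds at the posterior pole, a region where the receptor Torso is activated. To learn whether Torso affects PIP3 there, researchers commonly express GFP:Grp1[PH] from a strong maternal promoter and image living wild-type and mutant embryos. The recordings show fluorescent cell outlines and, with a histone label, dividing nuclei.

Bright poles do not establish high PIP3. This probe can persist and expand there without Torso, possibly through binding to other lipids. Instead, segment single buds and calculate mean membrane divided by mean cytoplasm from raw intensities. Average within each embryo, align on cycle 10 metaphase, and plot the 300 seconds leading to it. Compare embryos at metaphase with a Mann–Whitney test, because mutants that read lower then may appear normal 150 seconds before. Evidence for this window is limited, so verify it with another sensor or lower expression.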